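A worm geneticist naturally assumes that the neuronal switch *rab-3* confines gene silencing to neurons. Yet constructs using it can become active in the intestine as the animals age, so a lifespan change credited to nerves may originate in the gut. A label that is exclusive in one setting can cover more in another.

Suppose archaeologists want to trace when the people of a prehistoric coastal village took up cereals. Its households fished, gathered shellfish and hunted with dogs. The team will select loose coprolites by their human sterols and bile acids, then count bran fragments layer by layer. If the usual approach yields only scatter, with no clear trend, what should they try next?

Before adding samples, they should question the label that admits them. The lipids promise "human" as the switch promises "neuron", and dogs may be the overlooked intestine. Their meals could blur a real dietary change, or suggest that some villagers lived on bones and scraps. The resemblance is only logical: coprolites with human lipids can be rich in dog DNA, but the proposed explanations, shared food and faeces eating, remain untested.

Since even an unambiguous profile does not establish the producer, the next step is host DNA, from typical specimens as well as outliers. Extract about 0.25 g from each interior, sequence 2–4 million untargeted reads, and compare dog and human counts with blanks and sediment, checking for age-related damage. Then set aside dog-dominated specimens as possibly canine, and replot the bran using those confirmed as human.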